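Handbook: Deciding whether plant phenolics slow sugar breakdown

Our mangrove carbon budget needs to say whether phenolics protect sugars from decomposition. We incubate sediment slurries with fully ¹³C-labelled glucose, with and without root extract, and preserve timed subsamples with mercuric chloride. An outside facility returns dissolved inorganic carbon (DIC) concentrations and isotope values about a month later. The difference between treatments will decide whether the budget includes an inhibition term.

Validate the vials before comparing slopes. Mercury may leave cells respiring in storage, and an inhibited slurry leaves them more glucose. Inflated late vials can therefore erase real inhibition.

1. Split every 5 ml withdrawal, including time zero. Seal 3 ml with at least 50 µl of saturated mercuric chloride, handled as hazardous waste. Immediately freeze 2 ml unpoisoned at −20 °C to record what remained at sampling.
2. Measure labelled and unlabelled glucose in the frozen portions by gas chromatography–mass spectrometry. Match the standards' salinity, since salt affects the response.
3. Compute E = [DIC] × (sample ¹³C atom fraction − natural atom fraction) to remove background. Expect almost zero initially.
4. Reject and report vials where E exceeds six times the fall in labelled glucose by more than combined measurement error. Each molecule can supply only six carbons. Lower values are normal, so small failures may escape.
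5. Fit retained values, correcting for withdrawals, headspace CO₂ and dilution. Divide by the glucose pool's labelled fraction, because sediment and extract may contribute sugar. Base the inhibition decision on these rates.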